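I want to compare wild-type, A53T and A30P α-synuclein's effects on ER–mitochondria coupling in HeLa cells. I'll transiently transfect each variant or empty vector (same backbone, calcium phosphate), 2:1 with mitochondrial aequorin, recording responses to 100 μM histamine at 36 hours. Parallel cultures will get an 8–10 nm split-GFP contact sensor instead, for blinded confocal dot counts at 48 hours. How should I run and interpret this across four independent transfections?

If this experiment ranked the variants wrongly despite a clean empty-vector control, one hidden cause could be unequal α-synuclein dose, since neither reporter measures it. A spurious ranking would need a consistent expression difference large enough to alter coupling. These are single substitutions in the same backbone, and all three proteins generally express well, so large systematic differences are unlikely. Variation between calcium phosphate precipitates is more likely and should mostly appear as scatter across transfections. An immunoblot of sister wells, using an antibody to the shared C-terminus, is sufficient to check this.

A second route to error would be reading greater mitochondrial calcium uptake as tighter coupling when ER release or mitochondrial membrane potential had changed. Uptake depends steeply on local calcium, so modest changes in release could matter. The independent contact measurement reduces this concern, and cytosolic calcium and potential measurements can resolve any disagreement.

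Finally, split GFP assembles almost irreversibly and could stabilise contacts. That bias is shared by all groups and absent from the aequorin cultures. Unless the sensor saturates, it is more likely to compress differences than invent them.

The design can proceed as planned. All four groups should be transfected together each time, with constant total DNA and the same 2:1 ratio for either reporter. Aequorin should be reconstituted with coelenterazine for one to two hours, stimulated with histamine, then discharged with digitonin and excess calcium to calibrate peak concentration and uptake rate. Dots should be counted per cell in three-dimensional stacks at fixed thresholds, with a check on mitochondrial morphology. Each transfection supplies one mean per group, compared with day as a block. More dots together with greater uptake than empty vector supports increased coupling, while decreases in both support reduced coupling. At comparable protein levels, reproducible differences from wild type can reasonably be attributed to the mutations.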